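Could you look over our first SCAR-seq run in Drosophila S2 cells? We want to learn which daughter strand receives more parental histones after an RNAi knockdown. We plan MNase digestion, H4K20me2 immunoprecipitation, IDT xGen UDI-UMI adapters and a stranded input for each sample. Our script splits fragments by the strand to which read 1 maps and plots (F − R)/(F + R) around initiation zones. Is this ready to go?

Your script treats the direction of a read as the identity of the original strand, and nothing in the run tests that link. Wherever two labels can be exchanged throughout a dataset, internal consistency is no protection, since the exchanged data are equally consistent. Only a sample with a known answer exposes the error.

Your labels are F and R, and your knockdown has no known answer. Should nascent forward fragments land in R, you would publish a lagging-strand preference as a leading-strand one.

With xGen UDI-UMI adapters, SCAR-seq is reported to sequence the complement of the nascent strand, which would do just that. The claim traces to the manufacturer and comes with no mechanism, so treat it as an expectation to verify in your fly libraries.

Make two changes before starting. Set the script to (R − F)/(R + F), making sure that no other step swaps strands. Also obtain EdU-labelled MCM2-2A mouse stem cells and process their H4K20me2 identically. They favour the leading strand, so accept the orientation only if they score negative left of mouse initiation zones and positive to the right.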